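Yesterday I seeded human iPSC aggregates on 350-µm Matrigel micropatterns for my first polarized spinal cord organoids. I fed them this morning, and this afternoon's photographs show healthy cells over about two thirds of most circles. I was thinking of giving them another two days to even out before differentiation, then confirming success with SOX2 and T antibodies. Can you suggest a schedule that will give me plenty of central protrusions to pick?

Start this afternoon. Your circles are more than half covered and still have free matrix, which is the state that favors protrusions. Two more days would probably fill them, leaving you mostly with domes. Your antibodies would be unlikely to warn you, because a dome usually has the same SOX2-positive middle and T-positive perimeter.

Change to medium containing 10 µM SB431542 and 3 µM CHIR99021 now, and refresh it daily through three days of treatment. Watch for the center to become distinct from the edge on day two and to rise during day three. At that point, view confocal stacks from the side. You want a confined outgrowth with flat tissue around it, whereas a dome curves across the entire colony.

Pick protruding colonies gently, using no enzymes, and culture one per low-attachment well in 20 ng/mL bFGF for six days.

Experience with this timing comes mostly from a single line. To check yours, let one spare coverslip fill before inducing it, and compare shapes after the same three-day treatment.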